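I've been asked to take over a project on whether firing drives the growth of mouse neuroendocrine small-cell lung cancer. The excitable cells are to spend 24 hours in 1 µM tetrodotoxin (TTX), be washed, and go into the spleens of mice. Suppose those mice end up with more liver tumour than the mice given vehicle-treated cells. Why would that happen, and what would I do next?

That outcome would fit what is known. In excitable mouse lines of this cancer, a day of TTX followed by washout increases liver burden, yet keeping TTX present suppresses colonies. Since the block is reversible, I would be looking at its aftermath. I could not conclude that firing restrains tumours.

The reason for the increase is unsettled. The cells might fire more after release, as neurons do. Activity raises phospho-CREB and supports growth in these cells, and phospho-CREB can be elevated after washout, but that does not prove rebound is responsible. Rested cells might simply survive injection better. My next steps should hold up under either explanation.

First I'll set up colonies from three arms: vehicle, 24 hours of TTX followed by washout, and TTX throughout. I'll wash all three identically, seed equal viable numbers and allow 10 days, with a non-excitable line alongside. If washout matches or exceeds vehicle, pretreatment cannot stand in for sustained block. If both treatments suppress equally, it may serve for that duration only. If neither does anything, I'll check that the cells fire and that our drug stops them.

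The most important change is to inhibit the cells while they grow in the liver. TTX is too toxic for that, so I'll express the inhibitory channel PSAM4-GlyR with luciferase and confirm that uPSEM817 tartrate silences the cells. Mice will receive cells with or without the channel, and each set will get ligand or vehicle. The dose is 0.3 mg/kg intraperitoneally, five days a week, starting on day 3 after injection. This is a workable schedule that can slow liver tumours, although it misses seeding and two days of every week.

I'll report any increase after pretreatment as an effect of exposure and withdrawal, and use the four-group experiment to judge whether liver growth depends on firing.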